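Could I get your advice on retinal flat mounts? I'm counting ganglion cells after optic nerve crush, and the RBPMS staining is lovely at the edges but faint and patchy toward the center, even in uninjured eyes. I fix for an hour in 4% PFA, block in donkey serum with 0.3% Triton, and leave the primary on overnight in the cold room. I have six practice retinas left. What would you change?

My best bet is poor antibody penetration. The nerve fiber layer is thickest centrally, and leftover vitreous adds another barrier, so an overnight incubation often labels only the thin periphery well. Your fixation sounds fine.

I'd make these changes, in order of priority:

1. Remove the vitreous thoroughly. Peel it away with fine forceps or a soft brush, especially around the optic nerve head. Sharply bordered pale patches usually point to this.

2. Leave the primary on for three days at 4°C. Keep each retina free floating in 300 to 500 µl on a rocker, with 0.02% azide. Follow with at least three 30 minute washes, then secondary overnight.

3. Permeabilize more. Use 0.5% Triton in the block and both antibody solutions. For a stronger treatment, freeze the fixed retina in PBS with 0.5% Triton at -80°C for 15 minutes, then thaw and rinse before blocking.

Before using more tissue, take a z-stack through a faint region on an existing slide. The center often sits at a different height, and if the cells appear in another plane, you mainly need stacks or flatter mounting, with deeper relief cuts and the ganglion cell side up. Check DAPI too if you have it, since missing nuclei suggest that the layer was scraped during dissection.

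Then clean all six retinas carefully and run two with your current protocol, two with the longer incubations, and two with longer incubations plus extra Triton and freezing. Image them with identical settings and keep the simplest method that stains evenly. If all remain faint centrally, try 2% Triton and double the primary concentration.

Assuming these are mice, expect roughly 3,000 cells per square millimeter overall, with more centrally than at the edge. For the crush study, sample all four quadrants at fixed distances from the disc and stain controls alongside injured retinas, because RBPMS can dim after injury and weak staining exaggerates cell loss.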